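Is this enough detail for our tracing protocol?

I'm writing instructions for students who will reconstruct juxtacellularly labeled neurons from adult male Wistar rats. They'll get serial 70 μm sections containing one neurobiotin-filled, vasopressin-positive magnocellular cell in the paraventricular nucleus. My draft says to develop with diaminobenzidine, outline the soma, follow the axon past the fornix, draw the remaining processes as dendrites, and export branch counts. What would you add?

The words "the remaining processes" stand out. When well filled, these cells send about two to four axon-like processes from the soma or proximal dendrites, and your students would record only one.

Have them image vasopressin and vesicular glutamate transporter 2 (vGluT2) before developing with diaminobenzidine. They should then follow every process from its origin through adjacent sections at 100×, separating four classes from ordinary dendrites:

- Main axons arc laterally past the fornix and turn ventromedially toward the pituitary. A cell may have two.
- Collaterals branch off a main axon and add no origin.
- Additional axon-like processes start separately and keep a constant diameter over long distances, branch extensively as thin beaded strands, or contain vGluT2. Look for strong, granular vasopressin staining too.
- Other short, finely beaded processes are ambiguous.

Nobody has shown that the extra processes are true axons, so keep "axon-like" unless you confirm separate initial segments.

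Two or more qualifying origins traced without gaps mean "multiple," one means "one detected," and none or broken tracing means "unresolved." Have students export origins and branch points per class, with and without ambiguous processes, alongside the fill's extent.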